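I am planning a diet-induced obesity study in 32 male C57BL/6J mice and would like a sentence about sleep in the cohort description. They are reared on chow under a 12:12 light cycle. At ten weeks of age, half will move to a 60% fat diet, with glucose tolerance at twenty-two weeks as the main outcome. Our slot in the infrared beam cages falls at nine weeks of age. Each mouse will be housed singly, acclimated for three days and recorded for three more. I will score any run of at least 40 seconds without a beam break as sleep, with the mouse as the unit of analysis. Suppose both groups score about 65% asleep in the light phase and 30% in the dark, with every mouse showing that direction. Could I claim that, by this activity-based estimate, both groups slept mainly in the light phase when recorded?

Beam breaks measure movement, so a mouse that is awake but still, or grooming between beams, can be scored as asleep. The 40-second rule removes brief pauses and is an accepted approximation for young C57BL/6J mice, though your absolute percentages could still run somewhat high. To erase a gap of 35 percentage points, the error would have to be very large and concentrated in the light phase. Your wording also identifies the measure as an activity-based estimate, so you are claiming no more precision than the method offers.

Moving to a new cage and living alone can both disturb sleep. Three days of acclimation should take care of most of the novelty, and three recorded days keep one odd night from dominating. Any remaining effect of single housing is part of the conditions under which you recorded them. Chance is hardly a concern when all 32 mice show the same direction and each is counted once. Because the phases are equally long, your figures put about 68% of estimated sleep in the light, which fairly counts as mainly and fits a nocturnal animal.

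Does it matter that the recording comes before the diet begins? High-fat feeding can alter daily activity and sleep, so these data cannot tell you how the mice slept at twenty-two weeks, or that the diet left their sleep unchanged. At nine weeks, both groups are chow-fed animals awaiting different treatments. But you want a cohort description of how they slept when recorded, and a baseline measurement serves that purpose. You also are not claiming that the groups were equivalent, so no test of equivalence is needed.

Yes, you can make that claim with confidence, and I would leave the design alone. You could write, "At nine weeks of age, while all mice were on chow, both groups slept mainly in the light phase, as estimated from at least 40 seconds without a beam break (about 65% of the light phase and 30% of the dark phase)."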